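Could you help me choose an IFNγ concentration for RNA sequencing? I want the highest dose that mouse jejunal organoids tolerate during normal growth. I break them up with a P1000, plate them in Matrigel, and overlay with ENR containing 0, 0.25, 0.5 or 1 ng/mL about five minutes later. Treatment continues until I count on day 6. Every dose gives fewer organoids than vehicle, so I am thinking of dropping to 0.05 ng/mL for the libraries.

First repeat the titration, letting the fragments recover in cytokine-free ENR for at least 90 minutes, conveniently 24 hours. Even 0.25 ng/mL reduces establishment of freshly torn tissue, so your schedule can make a tolerated dose look toxic. Vehicle wells cannot correct this, because the loss requires injury and cytokine together.

Count before dosing, treat for four days, then return to plain ENR, since five days can deplete stem cells. Choose your sequencing dose from the new day 6 counts. If losses persist, lengthen recovery or go lower.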